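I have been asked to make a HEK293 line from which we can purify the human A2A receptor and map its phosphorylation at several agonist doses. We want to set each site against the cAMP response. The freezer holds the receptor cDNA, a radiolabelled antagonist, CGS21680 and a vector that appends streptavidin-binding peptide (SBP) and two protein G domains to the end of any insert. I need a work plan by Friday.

The purified receptor has to signal normally, so my main decision is which end to tag. Our vector would put about 20 kDa on the cytoplasmic side. However roomy the A2A tail looks, I should expect that to cost around twentyfold in agonist potency, probably by hindering Gs coupling. Antagonist affinity would stay normal and give me no warning. The N-terminus tolerates the cassette even though it is short and has no signal peptide, so I will use that end.

First, I will assemble the promoter, Kozak sequence and start codon, two protein G domains, TEV site, SBP and complete receptor with its own stop codon. That order keeps SBP on the receptor after cleavage.

Second, I will isolate about three stable clones alongside untagged controls, and get Kd and Bmax from antagonist saturation binding. I must compare lines of similar expression, because surplus receptors can mask poor coupling.

Third, I will run full cAMP curves with CGS21680, since a saturating dose alone can look fine. I will accept a line if tagged EC50 divided by untagged EC50 is near one, given the scatter between clones, and the maxima are comparable.

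Fourth, I will solubilise membranes in 0.1–0.5% dodecyl maltoside at a detergent-to-protein mass ratio of 4:1 to 8:1, clarify, and dilute to 0.1–0.2%. I will capture on IgG, release with TEV, recapture on streptavidin and elute with biotin. Untransfected cells will go through the same procedure.

Fifth, I will check how much receptor reaches the surface. Even a good line yields immature, chaperone-bound receptor from the endoplasmic reticulum, so some of my peptides will come from outside the responsive pool.

Normal cAMP curves will not prove that phosphorylation is normal. I will need to confirm the important sites on untagged receptor.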